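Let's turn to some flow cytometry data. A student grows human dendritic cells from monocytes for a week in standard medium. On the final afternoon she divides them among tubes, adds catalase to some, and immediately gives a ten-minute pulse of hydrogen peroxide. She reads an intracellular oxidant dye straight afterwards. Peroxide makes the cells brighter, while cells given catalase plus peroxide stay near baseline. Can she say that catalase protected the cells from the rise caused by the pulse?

Yes, provided the routine controls hold. You may remember that catalase can mislead us when monocytes spend days differentiating in it. Those cells have time to adapt, apparently by producing more oxidant, and may end up brighter inside although their medium contains less peroxide. In that setting we measure both compartments and ask whether an intracellular antioxidant reverses the phenotype.

Now, how long did her cells spend with the enzyme? About ten minutes. They all grew in the same medium, and the peroxide she is studying came from her pipette. There was no prolonged scavenging to adapt to. Catalase destroys the added peroxide before much of it enters, so she can analyse this in the usual way.

First, she needs four conditions from each donor: buffer, catalase alone, peroxide alone, and both together. She keeps cell number, dye loading, temperature and time to acquisition the same, because each affects brightness.

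Second, she gates on live single cells and checks that the pulse has not killed many of them. She takes the median fluorescence and subtracts the matching unstained background.

Third, she calculates two increases. One is peroxide alone minus buffer. The other is peroxide with catalase minus catalase alone. Divide the second by the first, subtract the answer from one, and you have the fraction of the response that catalase prevented. She works that out for each donor and shows the spread.

Fourth, she includes inactivated catalase, which should fail to protect if the effect depends on enzyme activity.

Then she writes down the straightforward conclusion that extracellular catalase prevented most of the acute rise in intracellular oxidant signal. We say "oxidant signal" because general oxidant dyes do not identify a particular molecule. She has no need for a week of antioxidant rescue cultures to support a claim about this short pulse.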